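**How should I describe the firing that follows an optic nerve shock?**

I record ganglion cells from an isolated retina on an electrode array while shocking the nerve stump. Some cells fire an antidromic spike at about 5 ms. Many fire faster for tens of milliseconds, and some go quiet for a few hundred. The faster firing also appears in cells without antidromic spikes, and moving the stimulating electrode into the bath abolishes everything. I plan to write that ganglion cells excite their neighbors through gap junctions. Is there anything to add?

**Best answer**

Hold that sentence until you have blocked the junctions. Your bath control shows that the nerve must be stimulated, and a missing antidromic spike shows only that no such spike was recorded. Neither excludes a passing change in the cells' own excitability caused by nerve stimulation.

Take cells firing above 1 Hz and give 100–200 shocks, 1–1.5 seconds apart, in darkness. Count spikes between edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each rate with the preceding 320 ms, bootstrapping trials with Bonferroni correction.

Then repeat on the same cells in 100 µM meclofenamic acid, judging each phase separately. Expect the quiet period to vanish, which shows that the drug acted, while the faster firing persists. If so, write that coupling alone is unlikely to explain the excitation and that altered intrinsic excitability is plausible. That interpretation rests on thin salamander evidence, and incomplete blockade, excitatory synapses and efferent fibers remain possible.

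Without the drug, say that the firing depends on nerve stimulation and leave its mechanism open.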